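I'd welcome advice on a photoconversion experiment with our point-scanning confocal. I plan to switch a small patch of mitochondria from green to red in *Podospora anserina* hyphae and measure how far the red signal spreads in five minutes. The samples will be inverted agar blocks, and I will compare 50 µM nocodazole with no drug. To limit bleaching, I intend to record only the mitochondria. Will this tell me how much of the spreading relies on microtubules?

It will only do so if the microtubules are actually gone, and your mitochondrial images can't show that. Changing the instrument doesn't change the preparation. In *Podospora* on inverted blocks, bundles are still present at 175 µM nocodazole, whereas 350 µM swiftly removes almost all of them. At 50 µM you could be comparing two sets of cells that both have tracks. The evidence for those doses is descriptive imaging alone, and it doesn't come out the same in every lab, so verify it as follows.

1. Obtain a strain that also carries a tubulin reporter you can distinguish from both mitochondrial colours. Make sure that imaging it doesn't convert your probe.
2. Prepare 30 mM nocodazole in DMSO. Replace your no-drug sample with a matched solvent control, which means about 1.2% DMSO for 350 µM. Check that its bundles and mitochondrial movement look normal.
3. On blocks like those you will use for photoconversion, compare roughly 30, 100, 175 and 350 µM. Inspect for precipitate, as full solubility at the highest dose is unconfirmed.
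4. Collect tubulin stacks from shallow and deep hyphae immediately, then after 15 to 30 minutes. Use stacks because a single confocal section can miss a bundle. If depth or time affects clearing, use a thinner mount or a longer wait.
5. Before every photoconversion, take one tubulin stack of that hypha. Proceed only if its signal has become diffuse, since drug access may differ with depth. Log the number you pass over. This step is worth the extra bleaching.

Work at an ordinary dose if it clears the bundles. If nothing below 350 µM does, work at 350 µM and show that cells recover after washout, because its safety for them is unproven. Then compare red-signal spread in verified cells with the DMSO controls.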